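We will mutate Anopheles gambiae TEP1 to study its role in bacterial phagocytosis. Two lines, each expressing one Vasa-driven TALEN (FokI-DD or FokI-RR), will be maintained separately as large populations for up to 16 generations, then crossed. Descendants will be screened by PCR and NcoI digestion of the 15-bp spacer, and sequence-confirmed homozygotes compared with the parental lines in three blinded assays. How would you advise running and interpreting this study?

Run the study as planned, using the parental lines as non-mutant controls. Sequence NcoI-resistant products, establish homozygotes for at least two independent frameshifts, and confirm loss of haemolymph TEP1. Match mosquito age and bacterial dose. Consistently reduced uptake across the three assays would indicate that TEP1 promotes phagocytosis of the bacteria tested.

Could a lone TALEN mutate its parental line over 16 generations? FokI must dimerize to cut, and DD and RR are obligate heterodimer variants that pair poorly with themselves. Each TALEN also binds only one side of the target. Any rare mutation would remain a tiny fraction of a large population, far too little to shift the control phenotype.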